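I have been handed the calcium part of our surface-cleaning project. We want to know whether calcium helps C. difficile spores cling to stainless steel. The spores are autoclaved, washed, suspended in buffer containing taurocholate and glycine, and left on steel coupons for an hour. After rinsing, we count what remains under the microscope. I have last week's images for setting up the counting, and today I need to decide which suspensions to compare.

Could removing calcium disable something else that my readout needs? It could if I were scoring germination, which seems to require a few micromolar calcium, far below co-germinant levels. I would then leave the background alone and run an EGTA titration with matched add-back on the side.

But these spores are autoclaved, and counting dead particles on steel does not depend on their germinating. An ordinary chelated control will do. I will compare EGTA, plain buffer and added CaCl2 at the same pH, rinse all coupons identically, and count spores per unit area.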